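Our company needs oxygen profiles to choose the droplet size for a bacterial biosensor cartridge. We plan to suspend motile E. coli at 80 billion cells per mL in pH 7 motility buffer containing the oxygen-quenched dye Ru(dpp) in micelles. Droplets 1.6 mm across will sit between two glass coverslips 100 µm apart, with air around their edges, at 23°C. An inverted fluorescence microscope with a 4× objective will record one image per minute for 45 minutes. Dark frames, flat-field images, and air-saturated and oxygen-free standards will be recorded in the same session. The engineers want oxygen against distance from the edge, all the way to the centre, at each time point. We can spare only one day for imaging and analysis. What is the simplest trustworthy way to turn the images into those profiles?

The obvious route is to subtract the dark frame, divide by the flat field, apply the Stern–Volmer relation and average in rings. That works if brightness depends only on oxygen, so we should ask what else could change it.

Uneven illumination is covered by the flat field, and the coverslips fix the thickness except at the meniscus. Bleaching should be small with brief, shuttered exposures.

The cells are harder to dismiss. At about a femtolitre each, they occupy 8 × 10¹⁰ per mL × 10⁻¹² mL = 8% of the volume, enough to scatter strongly. They will probably exhaust the central oxygen within minutes, and because they swim towards oxygen and slow without it, they may gather in a moving ring. That could change brightness exactly where our gradient lies, while uniform standards still looked perfect.

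Could we normalize to the anoxic centre or the first frame? Neither follows a moving ring. Lifetime imaging would largely avoid the problem, but needs hardware we are unlikely to set up in a day. An oxygen-insensitive dye in the same micelles, however, should experience roughly the same scattering and displacement.

So let's add a spectrally separate reference dye and record both channels each minute. We divide the corrected images, convert the ratio by Stern–Volmer and average by distance from the edge, masking the meniscus. Both standards should contain non-respiring cells at working density, since live ones would deplete the air-saturated standard.

Because scattering varies with wavelength, we should also finish by flowing humidified nitrogen around one droplet. Its ratio should flatten to the oxygen-free value, and any remaining ring shows our error.

We can be fairly confident of a steep fall near the edge and an anoxic core, though less sure of exact values inside a dense band.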